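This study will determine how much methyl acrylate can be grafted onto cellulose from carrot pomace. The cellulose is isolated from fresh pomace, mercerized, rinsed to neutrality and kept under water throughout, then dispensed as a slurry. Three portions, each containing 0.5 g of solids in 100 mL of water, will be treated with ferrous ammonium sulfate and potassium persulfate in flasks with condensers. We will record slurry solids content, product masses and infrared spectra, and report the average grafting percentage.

A long preliminary soak matters when mercerized cellulose has been dried, which probably closes its pores. Our material stays wet from isolation to reaction, so it has no such drying to reverse. We will proceed directly with the usual preparation and gravimetric analysis.

Working under air in a fume hood, we will stir each portion with equimolar iron salt and persulfate, initially a few millimolar, for 10–15 minutes at 40 °C. Distilled monomer will be added slowly to 0.24 mol/L, followed by two hours at 55–65 °C. Products will be washed with water, Soxhlet-extracted with acetone for 72 hours and dried.

Starting dry mass will be calculated from the solids content of separate aliquots, which will not be reacted. Percent grafting will equal 100 × (extracted dry mass − starting dry mass) / starting dry mass, reported as a mean and standard deviation. Acceptance requires stable mass on repeat extraction and growth of the 1735 cm⁻¹ band over the mercerized control. Low values will prompt checks of temperature, persulfate and reaction time.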